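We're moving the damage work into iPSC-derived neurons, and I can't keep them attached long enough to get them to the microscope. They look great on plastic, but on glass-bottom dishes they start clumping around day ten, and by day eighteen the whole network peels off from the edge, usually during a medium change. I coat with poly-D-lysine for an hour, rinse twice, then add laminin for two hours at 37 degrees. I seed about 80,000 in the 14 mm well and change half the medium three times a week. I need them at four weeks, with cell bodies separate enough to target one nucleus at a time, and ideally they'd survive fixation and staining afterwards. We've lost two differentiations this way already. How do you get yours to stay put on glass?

I'd change the base coat first, since poly-D-lysine on glass often fails over long cultures. Use 0.07 to 0.1% polyethyleneimine in borate buffer, pH 8.4, for an hour at 37 degrees. Rinse four times with water, because free PEI is toxic, air dry, then add laminin at 10 to 20 µg/ml overnight. Seed without letting the laminin dry. Plasma cleaning the glass beforehand helps if you have access.

Your density is also high, about 52,000 per square centimetre, which encourages a sheet that pulls itself off. Try 30,000 to 40,000 well-dissociated cells per well. Change half the medium twice weekly, adding 1 to 2 µg/ml laminin, and pipette slowly against the plastic wall. If the clumps keep growing, suspect dividing progenitors and try 1 to 2 µM AraC for 48 hours.

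Split the next differentiation between PEI and a couple of alternatives. Dendritic polyglycerol amine is good against clumping, and an astrocyte layer is the strongest fallback for four weeks, though you'll need to distinguish the nuclei. Include polymer-bottom imaging dishes too, as your cells like plastic, but recalibrate the laser dose.

To fix, add an equal volume of warm 8% paraformaldehyde directly to the medium for 15 minutes, and never drain the well completely during washes.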